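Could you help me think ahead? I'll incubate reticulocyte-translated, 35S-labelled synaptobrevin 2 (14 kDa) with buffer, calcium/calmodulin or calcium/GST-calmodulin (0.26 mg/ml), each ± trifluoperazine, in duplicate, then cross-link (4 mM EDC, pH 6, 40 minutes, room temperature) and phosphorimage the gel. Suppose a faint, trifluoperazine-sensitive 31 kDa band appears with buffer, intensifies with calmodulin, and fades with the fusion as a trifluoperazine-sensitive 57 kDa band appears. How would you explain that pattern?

Start with the masses. Only the translated protein is labelled, so each shifted band should contain synaptobrevin 2 plus a partner. Adding calmodulin (17 kDa) gives 31 kDa, and adding GST-calmodulin (about 43 kDa) gives 57 kDa. Reticulocyte lysate contains its own calmodulin, which offers a natural source for the faint band with buffer.

If this reading proved wrong despite good controls, the likeliest hidden step would be the cross-linking. EDC joins carboxyl groups to amines, and it could conceivably trap chance encounters between acidic calmodulin and the lysines of synaptobrevin. However, you are adding only about 15 µM calmodulin, or 6 µM fusion at the same mass concentration, to a lysate with far more haemoglobin and other protein. Chance encounters would have to favour calmodulin strongly, even at its endogenous level, and also be blocked by trifluoperazine. That is much more easily explained by binding, although band intensity will not tell you the fraction bound at physiological pH.

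The other weak point is that the endogenous partner is identified indirectly, so it could be another 17 kDa protein. That protein would need to share calmodulin's size and drug sensitivity and also be displaced by the fusion. This is an unlikely coincidence, and it would not undermine the size shift you see with the added proteins.

I would explain the pattern as synaptobrevin 2 binding calmodulin directly, in a roughly one-to-one complex. Endogenous calmodulin gives the faint 31 kDa adduct, and added calcium/calmodulin drives more substrate into it. GST-calmodulin competes with the endogenous protein for the same substrate, so the 31 kDa band fades as the 57 kDa band appears. Trifluoperazine suppresses both by occupying calmodulin's hydrophobic binding pockets. Locating the binding site on synaptobrevin, or showing strict calcium dependence, would be a separate experiment.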